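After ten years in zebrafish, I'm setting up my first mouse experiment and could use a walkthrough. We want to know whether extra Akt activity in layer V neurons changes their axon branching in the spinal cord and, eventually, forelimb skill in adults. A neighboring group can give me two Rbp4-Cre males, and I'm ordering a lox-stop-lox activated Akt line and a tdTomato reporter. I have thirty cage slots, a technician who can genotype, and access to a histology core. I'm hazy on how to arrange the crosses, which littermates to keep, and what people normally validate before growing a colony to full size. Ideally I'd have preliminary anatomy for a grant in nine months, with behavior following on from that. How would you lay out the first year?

Start with a small pilot, because Rbp4-Cre also recombines in liver, where Akt could drive overgrowth or tumors.

1. In months 1 to 3, with approvals in place, cross the Cre males to homozygous tdTomato females. Check labeling in layer V, spinal cord and viscera, especially liver.
2. In months 4 to 6, cross Cre/tdTomato offspring to Akt mice. Keep triple-positives and Cre/tdTomato littermate controls of both sexes. Confirm raised cortical phospho-S6, exclude germline recombination, watch for seizures or swollen abdomens, and necropsy a few, comparing liver-to-body weight.
3. In months 7 to 9, quantify cervical branching blind in about six per genotype. Sparse motor cortex AAV labeling resolves branches best.
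4. In months 10 to 12, if adults stay healthy, test reaching in 12 to 15 per genotype. Ordinary food restriction can kill Rbp4-Cre mice with activated MEK1. Akt may differ, but pilot just a 2 to 4 hour fast before 5-minute sessions in both genotypes, checking body condition daily.

If peripheral disease appears, it could itself reduce activity, so inject Cre-dependent activated Akt AAV into Rbp4-Cre cortex instead.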